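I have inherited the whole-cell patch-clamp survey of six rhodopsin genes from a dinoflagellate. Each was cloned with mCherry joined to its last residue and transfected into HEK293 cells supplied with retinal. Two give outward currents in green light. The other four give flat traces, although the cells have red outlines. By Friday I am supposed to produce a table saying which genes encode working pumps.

I can keep the two responding constructs as they are. The four flat traces, though, only tell me about four fusions. A fluorescent protein attached straight to the C terminus can silence a working rhodopsin, and a red outline shows only location. Swapping in a short epitope could leave me with the same problem.

I need two more plasmids per silent gene. One will encode the untagged protein with its native ending. Since that might barely reach the surface, the other will have any predicted targeting peptide trimmed, residues 1–105 of the rat gastric H+/K+-ATPase β-subunit in front, and the Kir2.1 Golgi trafficking signal between rhodopsin and mCherry. I'll patch both alongside the original fusion and a known pump, using one cell passage.

If deleting mCherry alone brings out a current, the tag is implicated. If everything stays flat, I'll want an independent assay on untagged protein. This design rests on essentially one rhodopsin in oocytes, so my comparison must show whether it helps here. Friday's table will list those four as undetermined.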